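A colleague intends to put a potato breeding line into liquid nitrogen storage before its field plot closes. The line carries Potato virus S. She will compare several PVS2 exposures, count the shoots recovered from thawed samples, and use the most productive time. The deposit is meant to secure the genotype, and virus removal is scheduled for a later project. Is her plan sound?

Shoot counts reflect how many tips withstand both the solution and the freezing, whether or not they are infected. That matters when the aim is removing virus S, which persists after ordinary or shortened exposures. Removal calls for ribavirin, or failing that heat, before freezing, with virus tests afterward.

Her deposit, however, only has to keep the genotype alive, and cleaning comes later. Regrowth measures exactly what she needs. She should go ahead with the exposure that recovers the most shoots and label the stock as infected.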